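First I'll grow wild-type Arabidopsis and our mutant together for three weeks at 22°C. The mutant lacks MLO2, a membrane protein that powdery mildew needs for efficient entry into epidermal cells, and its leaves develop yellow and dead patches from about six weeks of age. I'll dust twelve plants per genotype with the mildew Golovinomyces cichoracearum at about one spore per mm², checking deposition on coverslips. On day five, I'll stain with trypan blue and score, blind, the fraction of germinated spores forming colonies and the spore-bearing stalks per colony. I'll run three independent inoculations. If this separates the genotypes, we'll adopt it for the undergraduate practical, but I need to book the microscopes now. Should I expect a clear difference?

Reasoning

The yellow and dead patches could confuse your scoring, because trypan blue stains dead plant cells as well as fungus, and mildew needs living tissue. However, you will inoculate at 21 days and stain at 26, more than two weeks before the patches normally appear. Even an occasional early dead cell looks quite different from branching surface hyphae. Using young plants should not cost you the phenotype either, since the resistance acts when the fungus attempts entry and does not depend on those later lesions.

Redundancy is the next consideration. Losing MLO gives almost complete resistance in barley, whereas Arabidopsis also has MLO6 and MLO12, which support some entry when MLO2 is missing. You may therefore see a few colonies on the mutant. But MLO2 is the main contributor, and its loss alone strongly reduces infection by Golovinomyces cichoracearum. Since a germinated spore must enter a cell and feed before it can form a colony, your colony fraction follows the affected step closely and does not need complete resistance to show a difference.

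The sparse inoculum also holds up. At one spore per mm², even a small leaf of 50 mm² receives about fifty spores, so one leaf from each of twelve plants gives about six hundred per genotype in each inoculation. If only half germinate, you still have plenty to resolve a large effect, allowing for variation among plants. That spacing also helps you assign stalks to individual colonies, and scoring only germinated spores largely removes differences in inoculum viability. Five days at 22°C is long enough for colonies on susceptible leaves to begin producing stalks, while they remain mostly separate.

Yes, you should expect a clear difference, with a markedly smaller fraction of spores forming colonies on the mutant and probably fewer stalks on those that do. I am confident enough in that forecast to say go ahead as planned and book the microscopes.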